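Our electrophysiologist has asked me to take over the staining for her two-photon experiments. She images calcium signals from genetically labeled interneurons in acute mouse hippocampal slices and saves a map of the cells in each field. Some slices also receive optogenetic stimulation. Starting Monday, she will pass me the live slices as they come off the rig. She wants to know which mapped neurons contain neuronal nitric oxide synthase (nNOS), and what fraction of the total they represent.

Each positive call comes from an antibody reaching nNOS in fixed tissue, so my answer reflects both expression and preservation. Dropping her slices into our usual 4% paraformaldehyde could cost me about half the positive cell bodies, probably through epitope masking. I can't count on a quicker dip to solve that.

I'll make up 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Having no validated time for slices, I'll try spares at 4°C for one, two and four hours, and pick the earliest point at which reporter and morphology hold up at every depth. Matched slices in 4%, stained in the same run, will show whether this helps here. I'll rinse straight away and resection in agarose at about 50 µm.

Pyramidal dendrites should light up as well, so I need thin confocal planes to assign signal to her cells. Per mouse, I'll report the fixation and 100 × nNOS-positive mapped somata / all mapped somata recovered, keeping stimulated slices separate because activation may raise staining. I'll flag cells with signal only in their processes, since my percentage undercounts them.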